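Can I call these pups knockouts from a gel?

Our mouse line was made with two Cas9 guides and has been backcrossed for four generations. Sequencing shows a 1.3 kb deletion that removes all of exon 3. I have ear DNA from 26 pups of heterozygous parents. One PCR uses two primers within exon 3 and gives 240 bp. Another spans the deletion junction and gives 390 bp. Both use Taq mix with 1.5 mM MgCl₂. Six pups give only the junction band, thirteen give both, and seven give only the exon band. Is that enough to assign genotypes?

Best answer: Yes, provided your controls behaved. Your ordinary conditions suit this allele.

The time to distrust a wild-type band is when the mutant differs by just a few bases under the primer's 3′ end. At 1.5 mM MgCl₂, Taq can extend that imperfectly paired primer, so an animal with two edited copies appears to retain a normal one. People with such alleles need to test both hotter annealing and reduced magnesium, around 0.8–1.0 mM. Labs differ on whether heat alone works, so anyone in that position should check on known mutants.

Your deletion removes all of exon 3, and both wild-type primers lie within that exon. The mutant chromosome has no remnant of either site to prime from, so there is nothing for that optimization to suppress. Go ahead as usual:

1. Check the controls from the same run. Known wild type should give only 240 bp, a known heterozygote should give both products, and water should give neither. If you left these out, rerun with them.

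2. Compare each pup's bands with the ladder to confirm their sizes.

3. Make sure each pup gave at least one product. Two blank lanes would call for fresh DNA, but all of yours pass.

4. Record the seven pups with only the exon band as wild type, and the thirteen with both bands as heterozygous.

5. Record the six with only the junction band as homozygous for the deletion. That band also shows that their DNA can be amplified.

6. Repeat any faint or ambiguous reaction. Because the two PCRs are in separate tubes and a single tube can fail, reconfirm the homozygotes when you collect their tissue.

Your counts also fit the 1:2:1 ratio expected from this cross, so you can set up your cages from these calls.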